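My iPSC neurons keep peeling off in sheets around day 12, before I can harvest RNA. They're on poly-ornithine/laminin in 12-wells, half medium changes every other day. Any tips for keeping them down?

Peeling in sheets around day 12 usually means the neurite network is pulling harder than the aging laminin can hold, and a medium change then lifts an edge. I'd first add laminin to the feeds at 1 to 2 µg/ml once or twice a week, starting around day 4, and plate about a third fewer cells.

Where the peeling starts helps you find the cause:

- If dense areas bundle and the sheet rolls in from the rim, suspect density. Try 50,000 to 100,000 cells per cm², evenly dispersed. If progenitors keep filling the well, 1 to 2 µM Ara-C for 24 to 48 hours helps once the neurons are postmitotic, though it can alter expression.
- If cells clump early or lift in scattered patches, suspect the coating. Use 50 to 100 µg/ml poly-ornithine overnight, wash three times with water, then add 10 to 20 µg/ml laminin overnight. Thaw laminin at 4 °C and never let that layer dry.
- If it starts where you pipette, it's mechanical. Skip the vacuum, keep the plate level, and run warm medium slowly down the wall. Using 1.5 to 2 ml per well lets you drop to half changes twice a week, provided the medium doesn't yellow.

If they still lift, switch to 0.07 to 0.1% polyethyleneimine in borate buffer for an hour, washed four times because free polymer is toxic, then dried and topped with laminin. Astrocyte co-culture also holds neurons well, but adds glial RNA to your samples. One plate comparing both coatings at two densities, in triplicate, should settle it. Then keep the winning condition for all samples you plan to compare.

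At harvest, skip the PBS wash and add lysis buffer straight after removing the medium. A healthy sheet that has only just lifted can still give good RNA, so collect it with a wide-bore tip, spin at 300 g for three minutes and lyse it immediately.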